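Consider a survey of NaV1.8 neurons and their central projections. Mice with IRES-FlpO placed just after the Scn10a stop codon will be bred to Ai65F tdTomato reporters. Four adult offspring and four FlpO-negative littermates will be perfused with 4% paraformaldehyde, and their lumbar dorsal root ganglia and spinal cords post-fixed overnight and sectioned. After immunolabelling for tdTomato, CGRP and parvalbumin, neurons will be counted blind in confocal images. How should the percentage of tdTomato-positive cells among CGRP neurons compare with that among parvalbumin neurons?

Let's start with what turns a cell red. FlpO is made alongside NaV1.8 and permanently removes the reporter's stop cassette. NaV1.8 is abundant in most CGRP nociceptors and largely absent from parvalbumin neurons, which are mainly proprioceptors.

This kind of labelling was established largely with Cre and relies on making enough recombinase. FlpO can be less efficient, and an IRES lowers its expression, so could we miss many nociceptors? Scn10a is strongly expressed, and we have weeks for a single recombination event to occur. We might lose some weak expressers, but erasing the contrast would take near-total failure.

We also rely on past expression resembling adult identity. Transient Scn10a expression could mark some parvalbumin neurons, particularly since that group includes some cutaneous mechanoreceptors. However, it would have to be widespread in developing proprioceptors to close the gap, which is unlikely. Our FlpO-negative littermates will reveal reporter leak or antibody background.

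So we expect a much higher tdTomato-positive percentage among CGRP neurons, roughly 80 to 95%, against a small minority of parvalbumin neurons, roughly 10% or less. Centrally, labelled fibres should be densest in the superficial dorsal horn, with few following proprioceptors into the ventral horn.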